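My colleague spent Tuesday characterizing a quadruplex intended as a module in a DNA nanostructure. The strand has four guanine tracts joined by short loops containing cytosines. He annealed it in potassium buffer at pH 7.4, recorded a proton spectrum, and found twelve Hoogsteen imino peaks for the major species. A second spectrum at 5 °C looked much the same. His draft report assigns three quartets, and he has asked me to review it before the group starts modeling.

The assignment is premature. Loop cytosines can pair on an outer quartet, and pairing lifts their pKa above the free value of about 4.2. Interconversion of protonated and neutral pairs over microseconds to milliseconds can then wipe out all four neighboring iminos around neutral pH. A four-quartet core would show twelve protons. The cold spectrum does not exclude this, since cooling may fail to bring the loops into slow exchange.

What he chiefly lacks is a pH series on one folded sample. I recommend these steps.

1. Select folding conditions that favor the conformer of interest by comparing fast and slow cooling at about pH 5.8 and 7.2. Begin with 20 mM potassium phosphate and 30 mM KCl, as extra salt can add broad background after an acidic quench.
2. Measure that sample at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Do not anneal it again, because that redistributes the conformers.
3. Verify constant conformer ratios from resolved aromatic peaks at every point. Iminos that come and go within a persistent fingerprint suggest local exchange, while a fresh set of peaks suggests refolding.
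4. Integrate where imino intensity is greatest, probably below pH 6. Treat alkaline data as support only, because exchange with water also removes signals.
5. Compute the quartet number as A/(4a), with A the major conformer's total Hoogsteen imino area and a its average resolved one-proton area. Simply tallying peaks misses coincident protons.
6. Compare the cytosine H5–H6 TOCSY cross-peak count with the number of cytosines. A deficit warns of exchange or overlap. Track guanine H8 shifts with pH to locate the affected quartet.
7. Establish every quartet through cyclic H1–H8 NOEs at the chosen pH, resolving overlaps with site-specific nitrogen-15 labels.

This mechanism is inferred from limited evidence, and his strand may have another pH window or none. He should carry an acidic count over to pH 7.4 only if the fold survives the titration.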